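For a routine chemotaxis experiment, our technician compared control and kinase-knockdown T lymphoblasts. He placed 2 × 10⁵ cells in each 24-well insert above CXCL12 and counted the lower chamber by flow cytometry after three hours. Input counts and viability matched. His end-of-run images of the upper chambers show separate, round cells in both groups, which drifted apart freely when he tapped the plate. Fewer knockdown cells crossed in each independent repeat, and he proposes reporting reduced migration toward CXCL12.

Review: Report the reduction as he proposes, using the data already collected. Express the cells recovered below as a percentage of input, average the replicate inserts within each run, and compare knockdown with control across the independent runs.

A load of 2 × 10⁵ cells deserves a second look when a manipulation changes how strongly cells bind one another. Given crowding and enough time, the stickier population forms aggregates that remain above the membrane, and it can appear less motile even when its single cells move better. That situation calls for about 2 × 10⁴ cells per insert and an early endpoint, with a dense condition for comparison.

Here, both populations were still separate and drifting freely when the assay ended. The knockdown cells were therefore not being retained by their neighbours, and a second seeding density would address a problem that this experiment does not have. The usual reading stands: knockdown reduces migration toward CXCL12 in this assay. He should give the cell number and the three-hour duration in the legend and finish the figure.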